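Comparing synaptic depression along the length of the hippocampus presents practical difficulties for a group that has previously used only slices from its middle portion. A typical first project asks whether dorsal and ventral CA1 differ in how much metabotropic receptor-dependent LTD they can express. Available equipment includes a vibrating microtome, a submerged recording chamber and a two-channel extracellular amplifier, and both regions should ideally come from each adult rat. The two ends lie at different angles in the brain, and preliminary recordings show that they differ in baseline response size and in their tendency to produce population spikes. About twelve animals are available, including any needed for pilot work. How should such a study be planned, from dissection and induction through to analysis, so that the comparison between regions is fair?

I would use a paired design, with two rats for piloting and ten for the comparison, enough to detect a difference of about one standard deviation of the paired differences.

Dissect both hippocampi free in cold cutting solution and mount each end against agar, so that it is cut perpendicular to its own long axis. Take 400 µm slices from predefined zones, roughly 1 to 3 mm from each pole. Alternate cutting and recording order, remove CA3 throughout, and allow two hours of recovery.

Record in stratum radiatum at 30 to 32°C and 2 to 3 ml/min. If you can stimulate two slices, run one from each region side by side for identical drug exposure. Collect input-output curves, then use the same fraction of maximum slope, around 40%, lowering it for both regions if the pilots show population spikes.

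After twenty stable minutes, apply 1 mM (RS)-DHPG for ten minutes and wash for sixty. The customary 100 µM gives only about half-maximal LTD, so it would confound capacity with sensitivity, which may be higher ventrally. The plateau may vary between preparations, so pilot 300 µM and 1 mM in both regions, plus 3 mM dorsally, and check that the top two concentrations agree. Millimolar selectivity is uncertain, so confirm stable fibre volleys and block by combined mGlu1 and mGlu5 antagonists. Include some vehicle slices to measure drift. Paired-pulse 1 Hz stimulation in AP5 is the alternative for synaptic induction, but regional differences in release probability complicate it.

Measure initial slope at 50 to 60 minutes relative to baseline, using exclusion rules fixed beforehand. Average slices within each region and rat, and report the paired difference with its confidence interval. Finally, plot LTD against baseline size to see whether that could explain any regional difference.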